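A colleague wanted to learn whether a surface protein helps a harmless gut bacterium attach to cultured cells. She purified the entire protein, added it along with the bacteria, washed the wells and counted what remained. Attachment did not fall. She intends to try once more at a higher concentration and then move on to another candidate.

Adding the entire protein and expecting a drop assumes that it binds only host cells. If it also binds bacteria, it can join the two and boost attachment tenfold or beyond. A higher concentration may make matters worse. She should measure binding to each separately by flow cytometry. If both are positive, she should cut the protein down to its ligand-binding domain and confirm that only host binding survives. She should then assay that fragment beside the entire protein and an irrelevant control. Inhibition by the fragment would justify keeping her candidate.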